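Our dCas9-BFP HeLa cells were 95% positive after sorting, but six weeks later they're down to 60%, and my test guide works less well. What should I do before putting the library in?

Re-sort the cells and confirm knockdown before the library goes in. The likeliest cause is transgene silencing, perhaps helped by negative cells outgrowing the rest. At 60% positive, a large share of your guides would land in cells that can't respond, badly weakening any dropout.

1. Thaw a vial from just after the first sort if you have one, since that is the quickest fix. Otherwise, sort the brightest third or so, using parental HeLa to set the gate, and repeat a week later if needed. Test for mycoplasma while you're at it.

2. Check that BFP loss explains the weaker guide. Measure knockdown in BFP-positive, guide-carrying cells, ideally by flow with a guide against a surface protein such as CD81 or CD55. Good knockdown there means sorting should fix it. If it's poor there too, transduce the guide afresh, since its cassette can also be silenced, and check for full-length dCas9 by western blot. If the guide vector also carries BFP, use one with another color for this test.

3. Expand briefly and freeze plenty of vials, enough to start the screen and any repeats from the same passage. If the construct has a resistance marker, keep selection on, though resistance doesn't guarantee good expression.

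4. Follow BFP weekly in a spare flask for as long as the screen will last, usually two to three weeks. I'd want it to stay above about 90%, with at least 80% knockdown from a good guide.

5. If it slides again quickly, rebuild the line with a UCOE upstream of the promoter to resist silencing, ideally using ZIM3 KRAB for stronger repression. Alternatively, pick several clones and pool three or four that stay uniform and knock down well, which limits the influence of any one clone's quirks.

For the screen itself, infect within a week or two of thawing, and record BFP at infection and harvest, provided the library's own marker doesn't mask it.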